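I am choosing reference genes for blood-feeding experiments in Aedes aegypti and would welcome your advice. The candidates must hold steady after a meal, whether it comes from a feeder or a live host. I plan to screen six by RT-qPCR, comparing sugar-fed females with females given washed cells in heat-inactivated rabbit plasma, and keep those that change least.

A gene can look steady after a heated meal and still respond to an unheated one. In Aedes albopictus, heating human plasma alters hundreds of transcripts at six hours, conceivably by inactivating complement. I would not assume that aegypti on rabbit plasma either shares or escapes this effect.

Take one untreated lot and heat half at 56°C for 30 minutes. Prepare both meals with identical washed cells, and feed one cohort, keeping a sugar group. Compare the meals directly at equal RNA input, and advance only candidates that hold steady across all three diets.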